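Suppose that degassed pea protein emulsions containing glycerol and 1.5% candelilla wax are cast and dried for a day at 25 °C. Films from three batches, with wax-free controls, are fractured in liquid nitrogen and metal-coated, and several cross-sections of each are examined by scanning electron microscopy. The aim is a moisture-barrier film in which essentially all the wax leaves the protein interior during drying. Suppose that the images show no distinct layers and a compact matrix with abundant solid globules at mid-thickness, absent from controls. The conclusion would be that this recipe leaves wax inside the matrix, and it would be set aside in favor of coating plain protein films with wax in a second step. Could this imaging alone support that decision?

The recipe succeeds only if essentially all the wax leaves the interior, so the imaging need only establish that a substantial amount remains there.

A thin surface layer of wax could escape notice in a cross-section, which means that the absence of distinct layers does not exclude some migration. However, even a continuous skin would not meet the aim if abundant wax remained beneath it. The decision therefore rests on the globules.

Electron micrographs do not identify these chemically, so other origins need considering. Air bubbles would leave hollows rather than solid bodies, and the emulsions were degassed. Structures produced by protein, glycerol, freezing or metal coating should also appear in the controls. Wax might promote some protein aggregation, but for that to reverse the conclusion, it would have to create abundant globules while itself departing almost entirely. Retained wax is a much more plausible reading, since candelilla melts near 70 °C and, at 25 °C, forms solid particles that become trapped as the drying matrix thickens.

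Preparation is also unlikely to have carried surface wax inward, because fracture in liquid nitrogen breaks brittle material without dragging a blade through it. An unrepresentative field is addressed by examining several sections from each of three batches. Finally, the images do not measure water vapor permeability, but even a favorable value would not show that the wax had left the interior.

The imaging alone would therefore support the decision. The recipe can be set aside in favor of the two-step coating, as planned.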